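A parasitologist would naturally assume that if pulling an activator off DNA silences a reporter gene, its activating domain was doing the work. Yet in rodent malaria parasites, the DNA-binding portion, TetR, can drive the reporter unassisted. Removing the whole protein can make an idle domain look active.

A fly geneticist may similarly attribute a rise in the activity of the energy sensor AMPK to silencing one gene. But silencing RNAs aimed at nothing can raise it too, possibly by stimulating the silencing apparatus. Neither all-or-nothing comparison isolates the property being claimed.

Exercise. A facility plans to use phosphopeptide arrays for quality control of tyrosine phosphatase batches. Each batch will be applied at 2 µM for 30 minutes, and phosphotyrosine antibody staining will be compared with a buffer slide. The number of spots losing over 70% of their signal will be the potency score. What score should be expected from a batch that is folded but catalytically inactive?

Solution. This comparison is also all or nothing. Like TetR without a domain, or an RNA without a target, a phosphatase without activity is still present. It could occupy peptides and deny the antibody access, and its contaminants could still act. The score therefore need not be zero, and a useless batch might pass. Inactive mutant can actually score above active enzyme, a fact that the analogies do not predict and whose cause is unknown.

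Antibody signal loss is thus insufficient evidence of phosphate removal. The facility should first compare active enzyme with 2 µM catalytic mutant, and probe both slides for retained protein. It should then test soluble versions of promising peptides, stopping reactions at several times with 1% trifluoroacetic acid and measuring both forms by HPLC. Potency should be judged by the rate of product formation from a confirmed substrate.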